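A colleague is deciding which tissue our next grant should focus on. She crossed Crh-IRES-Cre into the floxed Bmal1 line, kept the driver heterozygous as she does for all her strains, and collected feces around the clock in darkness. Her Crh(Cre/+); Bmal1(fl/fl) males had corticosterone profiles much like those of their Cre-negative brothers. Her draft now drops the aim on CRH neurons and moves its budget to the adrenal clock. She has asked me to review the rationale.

The decision assumes that these mice lack BMAL1 in CRH neurons, and they probably do not. A single Crh-IRES-Cre copy leaves the protein in paraventricular CRH neurons and the hormone rhythm intact. Her profiles would look normal even if this clock mattered greatly.

Before cutting the aim, she should intercross her mice and genotype both wild-type and knock-in Crh alleles. A quarter of the pups will be Crh(Cre/Cre); Bmal1(fl/fl). Her concern about the insertion is best handled with Crh(Cre/Cre); Bmal1(+/+) controls. Homozygosity is unsuitable if these prove abnormal or Crh is disabled.

The evidence is limited and labs disagree, so she should co-stain CRH and BMAL1 at both Cre doses before expanding the colony. With deletion confirmed, she can repeat the dark collections, examining each animal's amplitude and peak time. She should look for roughly halved amplitude and scattered peaks, which group averages can disguise as flatness.

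Only then can these data guide the budget. Any claim specific to the paraventricular nucleus will also need local manipulation, since CRH cells elsewhere are affected.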